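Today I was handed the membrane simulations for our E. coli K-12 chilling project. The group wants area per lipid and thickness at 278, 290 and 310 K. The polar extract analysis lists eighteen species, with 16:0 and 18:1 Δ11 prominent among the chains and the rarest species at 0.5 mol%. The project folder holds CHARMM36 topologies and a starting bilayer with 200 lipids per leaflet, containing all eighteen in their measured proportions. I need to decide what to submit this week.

An extract in the cold makes me think about artificial ordering. That arises when the mixture is cut down to its commonest lipids, which loses chain variety and often raises saturation. For such a model I would restore the saturated fraction, even with a lipid carrying two kinked chains, and try oleoyl in place of Δ11, because a more central kink loosens packing. Labs report mixed success, so I would have to test it against the complete mixture.

But this box already is the complete mixture. The minor chains are present and saturation is as measured. Moving double bonds would compensate for a loss that never happened, so I will keep the native chains.

I will check the leaflet counts against the analysis, equilibrate at all three temperatures, and run microsecond replicates at 278 K. Area per lipid is the lateral box area divided by 200, and I will measure thickness between the phosphate planes. Both go on plots against temperature, with uncertainties. The supplied composition can go into the queue unchanged.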